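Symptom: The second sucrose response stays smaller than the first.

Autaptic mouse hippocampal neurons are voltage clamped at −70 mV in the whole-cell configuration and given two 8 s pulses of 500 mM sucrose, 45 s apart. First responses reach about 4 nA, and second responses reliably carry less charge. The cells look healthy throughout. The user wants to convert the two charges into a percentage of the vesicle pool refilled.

Converting directly could blame slow refilling for signal lost at the pipette. Sucrose can raise access resistance, perhaps twofold on limited evidence, so the second current flows under less driving force.

Insert a −5 mV step about 100 ms before both pulses, since checks at the recording's start and end can miss a reversible rise. Resistance equals the step divided by the capacitive peak. Report both values, and use the uncorrected percentage only to compare groups whose resistance changes and current amplitudes match. Do not label it the percentage refilled.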